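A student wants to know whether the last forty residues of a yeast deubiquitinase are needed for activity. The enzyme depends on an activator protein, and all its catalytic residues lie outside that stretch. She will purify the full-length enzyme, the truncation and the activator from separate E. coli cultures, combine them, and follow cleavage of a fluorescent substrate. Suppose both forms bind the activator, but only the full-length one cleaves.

**1. Would this show that the forty residues are essential?**

No. A deletion can alter how a protein folds or survives alone, so the full-length result does not validate mixing for the truncation. Binding shows only that the proteins associate. The tailless catalytic domain of ExoS binds its partner 14-3-3β and is inactive after mixing, yet it is active after co-expression. How widely that applies to other enzymes is unsettled.

**2. What should she do next?**

She should co-express the truncation and activator, purify them together, and assay the complex beside the truncation made alone and then mixed. Strain, induction, enzyme concentration and activator excess must match. A catalytically dead mutant, also co-expressed, controls for cleavage by contaminants.

**3. What if only the co-expressed truncation cleaves in that comparison?**

Then mixing gave a false negative. Although the missing residues might still influence the rate, the enzyme can work without them. She should report that they are not required for activity in vitro and state how she made the complex.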